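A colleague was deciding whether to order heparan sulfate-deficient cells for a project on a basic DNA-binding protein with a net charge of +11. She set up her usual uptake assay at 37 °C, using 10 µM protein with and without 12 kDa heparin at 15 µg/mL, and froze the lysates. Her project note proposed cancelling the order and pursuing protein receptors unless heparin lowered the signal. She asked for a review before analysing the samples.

The usual approach treats heparin purely as a competitor, which overlooks the possibility that bound protein also enters cells. Long chains with more protein than they can accommodate may form large complexes and lift uptake severalfold, apparently by endocytosis. An unchanged or higher signal would therefore be poor grounds for cancelling.

Her mixture falls in that range. Dividing 15 µg/mL by 12 kDa gives 1.25 µM chains, or eight proteins for each. Capacity, estimated from charge, is only 55/11, or five.

She should repeat the assay at 0, 5, 15, 25, 75 and 150 µg/mL. The top two doses provide at least three sites per protein and should compete. The lower ones must be measured, as small amounts of heparin sometimes inhibit too and experience varies among laboratories.

Any increase calls for three checks. Aggregate uptake should come with particles detectable by light scattering, switch to inhibition when both conditions are held at 4 °C, and be absent with short heparin. The order should stand, since deficient cells test dependence directly.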